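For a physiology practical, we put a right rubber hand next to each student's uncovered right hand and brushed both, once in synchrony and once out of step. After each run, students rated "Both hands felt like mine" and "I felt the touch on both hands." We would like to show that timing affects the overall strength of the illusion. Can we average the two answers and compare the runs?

Ratings like these arise when seen and felt strokes coincide, encouraging the brain to assign both touch and ownership to the extra hand. Brushing out of step weakens both experiences, so your average is fine.

Averaging can mask an effect when the comparison is with a wrong-sided model, which may reduce ownership while sparing double touch. You used a right model throughout and varied only timing.

Take each student's two-item mean for each run, compare the runs with a paired t-test, and report the mean difference and its confidence interval.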